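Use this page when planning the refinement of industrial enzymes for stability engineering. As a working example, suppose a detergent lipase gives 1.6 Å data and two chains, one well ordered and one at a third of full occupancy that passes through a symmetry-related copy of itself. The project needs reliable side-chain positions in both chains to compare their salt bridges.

The usual practice of fitting directly in the measured cell is error-prone here, because the partial chain's weak density coincides with its mate's. A temporary tripled cell can ease the work.

1. Rule out twinning, incorrect symmetry and missed superlattice reflections, which need different remedies.
2. Triple an axis that lets the chains pack without clashing. Place three ordered copies one original translation apart and one partial chain, all fully occupied, so the alternatives have separate sites.
3. Triple the matching reflection index. Flag every possible reflection, conserving existing free-R assignments, so that REFMAC5 fills the absent two-thirds from the model and the densities separate.
4. Edit both unique chains, regenerate the copies and refine with noncrystallographic symmetry restraints. Check geometry and rotamers each round, as calculated terms carry no experimental information.
5. Allocate difference peaks by chemistry and contacts, because they recur with the original cell.
6. Collapse, delete duplicates and set the partial chain and its solvent to 0.33. Refine against the original data, and accept only salt bridges that this model and its maps support.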